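A Yersinia enterocolitica genome can contain the gene ail and still return no hit for it from a virulence database. The database's copy is probably too dissimilar, although hits for other genes make the search look sound.

Likewise, medium from cultured worms can contain mycoplasma that an endotoxin assay never registers, since these bacteria lack the lipopolysaccharide it senses. Both tests recognise less than the category they are trusted to cover.

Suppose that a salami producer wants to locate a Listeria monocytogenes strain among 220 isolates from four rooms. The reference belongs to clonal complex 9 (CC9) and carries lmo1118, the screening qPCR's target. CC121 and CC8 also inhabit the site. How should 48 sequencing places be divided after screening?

Twelve positives per room seems fair, but equates a group with one detectable trait. Clone members lacking that trait would escape like the divergent gene or the mycoplasma, and their room might be wrongly cleared. Indeed, lmo1118 can be absent from isolates otherwise nearly identical to a positive reference.

Allocate places only after testing the negatives for CC121 and CC8, commoner first. Exclude just the clear positives, using cycle threshold cutoffs calibrated on known local isolates at similar DNA concentrations. If 20 isolates of confirmed species remained unassigned, they would take 20 places. A few more would verify exclusions, and the rest would cover CC9 positives across rooms and dates. If places run short, sample both groups and list the others as unresolved. Decide every match by genome-wide distance.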